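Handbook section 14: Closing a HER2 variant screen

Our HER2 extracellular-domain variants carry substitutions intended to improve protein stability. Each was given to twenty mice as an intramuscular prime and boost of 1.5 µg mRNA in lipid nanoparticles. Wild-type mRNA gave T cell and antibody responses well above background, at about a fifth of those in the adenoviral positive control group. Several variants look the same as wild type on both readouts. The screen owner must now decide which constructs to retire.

Ties are suspect when candidates were compared in a potent adenoviral vector, which may supply enough antigen per cell to cover for a poorer design. Here adenovirus was only the positive control. The candidates were compared as low-dose mRNA, with measurable responses and room to improve, so analyse the screen as usual without adding another platform.

1. Confirm that the assays used wild-type HER2 protein and peptides. The vaccine has to raise responses to the antigen that the tumour carries.
2. Look up the smallest worthwhile gain in the project plan, such as twofold. Using the agreed threshold stops the results from shaping the rule.
3. For each readout, subtract the mean log10 wild-type response from that of each variant and calculate a confidence interval, allowing for multiple comparisons. Raise ten to the power of the difference and its limits, so that they can be read as fold changes.
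4. Retire variants whose upper limits fall below the threshold on both readouts. A sensitive comparison has excluded a useful gain for them.
5. Repeat any inconclusive comparison that is still of interest, because a wide interval does not establish a tie. Estimate mice per group as n ≈ 16(s/log10 F)², where s is the standard deviation of log10 responses and F is the fold gain sought. Add animals if several variants are retested.
6. Confirm any apparent winner independently and check it with conformation-specific antibodies, since substitutions can disturb folding. Test it in the intended delivery format and in a tumour challenge before claiming better protection.
7. Archive the retired constructs with their ratios and intervals, so that nobody repeats the work unnecessarily.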